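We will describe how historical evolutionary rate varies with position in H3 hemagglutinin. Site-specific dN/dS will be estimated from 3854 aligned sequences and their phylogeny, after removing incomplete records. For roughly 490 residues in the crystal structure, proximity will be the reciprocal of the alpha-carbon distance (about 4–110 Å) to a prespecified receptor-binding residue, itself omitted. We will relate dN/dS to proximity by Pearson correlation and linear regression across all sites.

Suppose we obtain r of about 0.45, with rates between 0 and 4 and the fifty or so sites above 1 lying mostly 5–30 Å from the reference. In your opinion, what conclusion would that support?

The result would support a moderate tendency for sites nearer the receptor-binding residue to have evolved faster, with proximity accounting for about 20% of the variance in dN/dS.

Taking reciprocals gives the closest residues high leverage, so I considered whether a few could create the whole relationship. That would require extreme rates among the immediate neighbours, with little pattern elsewhere. Here, rates are capped at 4, and about fifty fast sites lie mostly across 5–30 Å, in a structure extending to 110 Å. Their proximities of roughly 0.03–0.2 place them together on the near side of the distribution, while distant sites are mostly slower. The closest few could shift the exact slope and r, but removing them would leave that broad contrast intact.

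The proposed analysis suits the descriptive aim. The authors can conclude that historically fast-evolving sites are concentrated around the receptor-binding region, consistent with antigenic selection there, while about 80% of the variation among sites is not captured by this measure.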